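Living material brings its past into an assay, however uniform the assay is.

Mice that watch others receive a tone and a shock later learn that fear more readily themselves. If the observers are housed alone from the day before watching, they freeze less than group-housed observers in the same test. Nobody knows why.

Cells raised in high glucose can show almost no peroxide-induced cross-linking of the protein p53, probably because glucose fuels its reversal. Moving them into buffer for the exposure doesn't restore the signal. In both cases, earlier living conditions shape the measurement.

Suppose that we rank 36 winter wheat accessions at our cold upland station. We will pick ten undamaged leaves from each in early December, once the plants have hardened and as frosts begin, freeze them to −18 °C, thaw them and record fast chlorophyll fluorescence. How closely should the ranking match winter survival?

The plan fixes the challenge but takes the preceding weeks as they come, and a state acquired then can persist through testing. Field weather corresponds to the housing or the medium, and the freezer to the shock or the peroxide.

Expect a weak match, with a correlation of about 0.5 at best, so hardy lines could be discarded. Photosynthetic membranes may need natural freezing before they reflect the whole plant's tolerance, though this is unproven. Late-winter leaves predict better, at roughly 0.4–0.7. Unlike housing or medium, the weather can't be set, so we must wait for it.

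1. Collect undamaged leaves after weeks of frost, usually in February, before spring growth.
2. Bag them with ice, cool at 1.5 °C per hour to −18 °C, hold for four hours and rewarm equally slowly.
3. Dark-adapt for 30 minutes, then measure reaction-center density, trapping and electron transport per leaf cross-section.
4. Check that all correlate negatively with dissipation across accessions. If signs are positive or mixed, resample later.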